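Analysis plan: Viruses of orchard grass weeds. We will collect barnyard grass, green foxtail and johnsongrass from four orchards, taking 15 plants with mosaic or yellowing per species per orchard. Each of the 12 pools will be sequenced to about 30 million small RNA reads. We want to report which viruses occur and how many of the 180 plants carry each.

A table built straight from the reads would risk entering zero for pools in which most plants are RT-PCR positive. At this depth, sequencing of grass weeds can miss over half of the detections RT-PCR makes. The leading explanation is that certain infected plants supply very little viral small RNA. We will not borrow a detection limit from a strong library, since similarly infected pools can differ a thousandfold in reads.

1. We will save tissue from every plant and extract each separately before pooling.
2. We will build one candidate list from all 12 libraries. Our chosen convention flags any two of these: at least one contig, over 200 reads per million, and over 60% genome coverage. Viruses meeting only one will also be tested. Reads per million equals mapped reads, including duplicates and allowing one mismatch, divided by total sequenced reads, times one million.
3. We will test all 12 pools for every candidate by RT-PCR, including pools with no viral reads. This step matters most, as it recovers detections that sequencing misses.
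4. Each run will include a positive control and an extraction blank. Products will be sequenced, because host sequence can give a band of the right size.
5. Plants behind surprising positives will be re-extracted, and bands that fail to repeat will be treated as possible contamination.
6. We will test all 15 plants in each RT-PCR-positive pool and report positives divided by plants tested, with a binomial interval.

These fractions will describe symptomatic plants and will not estimate orchard-wide prevalence. Finding an insect-associated virus will not be taken as evidence that it replicates in grass.

Pools negative in both assays will be listed as not detected by either method. Any pool lacking an RT-PCR result will be entered as "not detected by sequencing; number infected undetermined."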